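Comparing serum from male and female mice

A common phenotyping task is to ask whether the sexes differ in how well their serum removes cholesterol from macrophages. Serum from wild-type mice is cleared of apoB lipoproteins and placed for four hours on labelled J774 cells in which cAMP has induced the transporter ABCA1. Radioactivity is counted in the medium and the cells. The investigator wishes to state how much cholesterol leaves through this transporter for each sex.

Inducing a transporter does not make it the main route of export. The mature HDL in mouse serum accepts cholesterol largely by other pathways, so about nine tenths of the efflux would occur without induction. Of a typical 10-12%, only around 1 percentage point should be credited to ABCA1. Even a third, which may seem cautious to someone trained on human samples, is probably excessive.

The component must therefore be measured by difference. Assay each serum on induced and uninduced cells, at least in triplicate, and find the percentage of recovered label in the medium. Then calculate:

ABCA1 proxy = (induced efflux − induced blank) − (uninduced efflux − uninduced blank)

The blanks are wells without serum. Because the answer is small, noise will sometimes make it negative, and such values belong in the average. Compare the sexes with animals as replicates, and present both totals alongside the proxy. Confirm induction separately through a severalfold increase in efflux to lipid-free apoA-I.

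An expectation of 0-2 points is provisional and should yield to local measurements. It cannot be assumed for other cells, other incubation times, or human apoA-I transgenic mice.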